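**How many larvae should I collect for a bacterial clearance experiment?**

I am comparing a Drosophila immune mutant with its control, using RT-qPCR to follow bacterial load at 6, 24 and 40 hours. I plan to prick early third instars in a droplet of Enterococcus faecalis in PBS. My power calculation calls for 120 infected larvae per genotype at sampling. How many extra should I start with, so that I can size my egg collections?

Most people prick in the suspension and add spare animals, but that procedure itself wastes larvae. Internal pressure regularly forces gut and fat body through wounds made in aqueous liquid, even in skilled hands.

Wound under mineral oil, then calculate your numbers. Dip rinsed larvae briefly in bacteria at OD600 10 and immerse them in 50 µL of oil over about eight sheets of parafilm. Insert a tungsten tip of about 1 µm sideways into abdominal segment 7 or 8. Allow ten minutes in oil on ice, then supply fresh food. Include sterile and unwounded controls at every time, chilled in clean oil.

There is no measured yield to borrow, as the benefit is known only qualitatively. Pilot each genotype, noting extrusion after chilling and survival the next day and at sampling. Count a wounded larva as usable only if it is alive, has extruded nothing and bears a melanized clot.

For each time point, starting number = required number ÷ usable fraction. Add your controls, which also provide the gut flora background for 16S rRNA normalized to a host transcript.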